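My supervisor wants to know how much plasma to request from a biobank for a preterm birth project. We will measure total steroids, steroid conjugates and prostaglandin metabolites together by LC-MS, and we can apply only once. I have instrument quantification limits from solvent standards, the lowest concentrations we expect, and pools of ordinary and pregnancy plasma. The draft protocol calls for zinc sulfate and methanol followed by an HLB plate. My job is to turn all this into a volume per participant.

A quick calculation from solvent standards would ask for too little plasma, because it assumes everything reaches the vial. Protein-bound analytes can end up in the precipitate, and internal standard ratios would disguise that loss. I need to improve recovery and measure it before choosing a volume. The main change is a proteinase K digestion at the start. Phosphoric acid is tempting, but it can leave me with less analyte.

1. I will equilibrate 250 µL of pool with labeled standards for 5 minutes at 4 °C.
2. I will digest it with 5 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, shaking briskly for 15 minutes at 37 °C.
3. Precipitation takes 125 µL of 0.1 M ZnSO4 plus 250 µL of cold methanol. Ten minutes of shaking and ten at 3,200 × g follow, both at 4 °C.
4. Adding 225 µL of water to 375 µL of supernatant gives about 25% methanol. This goes onto 10 mg of conditioned HLB, followed by 500 µL washes of water and 5% acetonitrile, and elution in 500 µL of acetonitrile.
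5. At three spike levels, I will find recovery R by dividing the raw area for a spike added beforehand by that for one added afterwards, then dividing by the transferred fraction, about 0.59.
6. The minimum volume is Q/(C × R × 0.59 × F), where Q is the amount needed on column, C is the lowest expected concentration, and F is the fraction of extract injected. I must confirm Q in matrix to allow for ion suppression.

The case for digestion rests on little evidence, and spikes may not bind as native hormones do. I will therefore compare endogenous yields in both pools with and without enzyme, confirm that they plateau with time, and include an enzyme blank. The most demanding analyte then sets my request, with enough extra for a repeat.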